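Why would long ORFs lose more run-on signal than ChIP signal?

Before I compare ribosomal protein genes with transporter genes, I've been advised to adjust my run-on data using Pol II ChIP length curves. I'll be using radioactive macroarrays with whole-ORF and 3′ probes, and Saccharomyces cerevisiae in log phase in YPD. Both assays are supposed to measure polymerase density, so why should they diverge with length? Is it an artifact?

They do diverge: in your system, run-on falls with ORF length more steeply than ChIP, even after genomic DNA normalization. The cause is unsettled. One explanation is that polymerases travel downstream during labeling and skew the label toward 3′ ends. Another is that longer genes carry a greater fraction of arrested polymerases, which show up in ChIP but make no labeled RNA. Under the second, part of the slope is real and the adjustment overestimates long genes. Matching ChIP afterward won't distinguish them, since the calculation forces the match.

Ribosomal protein ORFs are generally much shorter than transporter ORFs, so you can't safely take their uncorrected difference as biology. Average your DNA-normalized replicates, then put both assays into log2 and standardize them. Separately for each probe type, fit lowess curves against length, trying a 20% span first. Subtract the run-on curve's excess over the ChIP curve, keeping its sign, from every run-on z-score. Multiply by the original log2 run-on standard deviation, add the mean, and exponentiate. Compare your two groups using those corrected rates.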